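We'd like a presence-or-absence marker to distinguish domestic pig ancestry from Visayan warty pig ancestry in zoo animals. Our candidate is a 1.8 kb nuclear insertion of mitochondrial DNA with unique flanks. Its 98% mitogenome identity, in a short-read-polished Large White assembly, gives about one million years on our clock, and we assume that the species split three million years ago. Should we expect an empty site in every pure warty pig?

I wouldn't count on it yet. The prediction hangs on how closely one assembled sequence resembles another that was much more plentiful in the starting DNA. When a program has to choose between a few correct reads and a flood of similar ones, it can write in the wrong bases while leaving the surrounding structure intact.

In your case the flood is mitochondrial, and its effect would be to understate the insertion's age. A million years could really be nearer five, which precedes your assumed split. Pure warty pigs could then carry the insertion, and you might label them hybrids and exclude them from breeding.

This is a real hazard in pig assemblies. An insertion at the right address can show 98% identity in one and about 90% in others, a roughly fivefold difference in apparent age. Replacement by true mitochondrial sequence is the probable reason. Most loci are consistent, so yours may still be young.

Before ordering primers, locate it by its flanks in independent domestic pig and wild boar assemblies, and score every copy against the same mitogenome. Merely finding it again says nothing about its bases. If the Large White copy is several points higher, rebuild it from flank-anchored reads or amplicons and recalculate. If the identities agree near 98%, an empty site is a reasonable expectation, which you should confirm in several warty pigs of known ancestry.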